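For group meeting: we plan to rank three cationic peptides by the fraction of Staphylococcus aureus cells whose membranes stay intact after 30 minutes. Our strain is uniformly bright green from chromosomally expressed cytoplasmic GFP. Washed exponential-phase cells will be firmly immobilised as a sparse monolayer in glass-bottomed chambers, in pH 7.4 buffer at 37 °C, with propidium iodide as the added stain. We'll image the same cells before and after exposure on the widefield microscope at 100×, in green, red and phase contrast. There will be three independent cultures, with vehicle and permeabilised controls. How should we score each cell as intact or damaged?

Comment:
We could simply call red cells damaged, but that assumes every breached cell turns red. Propidium has to enter and then bind nucleic acid to become bright. Our peptides are cationic too, and once through the membrane they may coat or condense DNA and RNA and compete with the dye. A badly damaged cell could therefore stay dim. Since the three peptides may differ in this respect, it could reorder our ranking, and a control permeabilised without peptide wouldn't reveal it.

The GFP helps here, because besides showing us where cells are, it is a soluble protein held in by the membrane. Its escape reports a breach without relying on nucleic acid binding. At 27 kDa, though, it can stay behind when lesions are small enough to admit only propidium, so a cell that is both green and red must still count as damaged.

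Could green fade for another reason? Two rounds of imaging should bleach little, and the vehicle wells will show how much. GFP also dims in acid, but collapsing the proton gradient in pH 7.4 buffer should change its brightness only modestly. Near-complete loss would point to leakage. We might also worry about cells floating away, but they are firmly attached and sparse, so we can revisit each position and use phase contrast to check focus and recognise ghosts.

We'll therefore take the green, red-negative cells in the first image as our denominator, and score each as intact at 30 minutes only if it both keeps its GFP and remains red-negative. Gaining red, losing most of its own starting green, or visibly lysing makes it damaged. We'll set thresholds from the vehicle and permabilised controls, hold them constant across peptides, and calculate one fraction per culture. Some risk remains that small lesions escape both readouts, but we can be fairly confident in this ranking, and it needs no images beyond those already planned.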